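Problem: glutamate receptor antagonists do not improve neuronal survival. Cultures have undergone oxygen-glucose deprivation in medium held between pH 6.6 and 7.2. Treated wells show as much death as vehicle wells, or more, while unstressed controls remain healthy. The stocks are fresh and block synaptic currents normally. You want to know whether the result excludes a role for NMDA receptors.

It does not, because injury through acid-sensing ion channel 1a (ASIC1a) may conceal a benefit. In mild acid, this channel is directly potentiated by L-AP5, glutamate, aspartate, NMDA and AMPA. Antagonists with no direct effect can also worsen ASIC-dependent death by raising extracellular glutamate severalfold during deprivation.

1. Read the AP5 label, and replace DL-AP5 with 50 µM D-AP5. Avoid substituting CGS19755, which also blocks glutamate's action on ASIC1a and makes any protection ambiguous.
2. Add the decisive control, even if you already use D-AP5. Test vehicle and antagonist with ASIC1a intact and with it disabled by knockout or 100 ng/mL psalmotoxin-1.
3. Adjust pH after all additions, keeping groups within 0.02 units. An error of 0.1 can mimic the entire potentiation.
4. Collect medium when deprivation ends and measure its glutamate.

If D-AP5 helps only when ASIC1a is disabled, a masked NMDA receptor contribution is likely. Support for this mechanism is still limited, and loss of protection through L-AP5 has not been shown directly. Run the individual isomers before blaming the racemate.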